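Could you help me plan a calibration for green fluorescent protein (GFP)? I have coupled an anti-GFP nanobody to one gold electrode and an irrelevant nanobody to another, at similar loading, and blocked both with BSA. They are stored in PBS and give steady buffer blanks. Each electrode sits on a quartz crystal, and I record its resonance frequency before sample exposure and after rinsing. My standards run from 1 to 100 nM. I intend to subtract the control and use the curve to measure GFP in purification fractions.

Your subtraction is appropriate, and you can keep storing the crystals in PBS.

Surfaces like yours need extra care when they are read by open-circuit potential or transistor gating. A BSA-blocked control can then shift in potential after touching proteins that rinse away, and subtraction turns that shift into apparent signal. Overnight conditioning in dilute lysozyme is meant for that situation. You are recording resonance frequency after a rinse, which reports retained material. A lingering potential shift is not part of that measurement, and protein that does stick nonspecifically is what your control is there to estimate.

I would run the calibration as follows.

1. Equilibrate both crystals in running buffer at a constant temperature until their frequencies settle.
2. Run several blank cycles to measure drift and handling noise.
3. Expose both crystals to each standard for the same time. Use fresh surfaces unless you have verified a regeneration procedure.
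4. Rinse and read in the original buffer after a fixed delay. Liquid density and viscosity affect frequency, and bound GFP may gradually dissociate.
5. Plot each crystal's change from its own baseline, then calculate Δf(net) = Δf(anti-GFP) − Δf(control). Binding should make this value more negative.
6. Repeat with independently coated pairs and fit the net change against concentration.
7. Run GFP-free fractions, and set the detection threshold three standard deviations below their mean net change.
8. Dilute your unknowns into the responsive part of the curve, and check recovery by adding a known amount of GFP to one of them.

Read concentrations from that empirical curve, since the frequency change includes water coupled to the protein layer as well as the protein itself.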